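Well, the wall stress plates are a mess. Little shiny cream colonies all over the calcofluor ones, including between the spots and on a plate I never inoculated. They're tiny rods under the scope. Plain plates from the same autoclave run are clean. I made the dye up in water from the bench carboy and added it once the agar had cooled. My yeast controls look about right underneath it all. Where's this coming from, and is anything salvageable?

It is almost certainly bacteria in your dye stock, most likely from the carboy water. The uninoculated plate rules out your yeast cultures, the clean plain plates clear the autoclave run, and the dye went in after the agar was too cool to sterilize it. A nonsterile tube or pipette used for the addition is the runner-up. Colonies embedded in the agar as well as on top would confirm that they went in before pouring.

I would repour now and check the source alongside.

1. Spread 100 µL each of the old stock, carboy water and sterile water on separate plain plates, and incubate at 30°C for two to three days. Growth from both stock and carboy implicates the water, while growth from the stock alone points to its container or handling.
2. Make fresh stock, typically 10 mg/mL, in autoclaved water and pass it through a 0.2 µm filter into a sterile tube. Dissolve it fully first, with a little dilute NaOH if needed, or the filter will remove some dye. Store aliquots frozen and dark.
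3. Add it to agar at about 55°C with a sterile pipette, keeping the same final concentration.
4. Incubate one uninoculated dye plate with the experiment. If that still grows bacteria, plate the new stock and look at your pouring equipment. Ampicillin at 100 µg/mL is a possible stopgap, but many water bacteria resist it, so rely on filtration.

The current plates are good for a preview only. Photograph them, since sensible controls suggest that your dose is about right, but don't use them as data, because bacteria can change the local pH and nutrients and so alter sensitivity. Then discard the whole dye batch, including unused plates.

Your strains should be fine, so restart from the plain plates or freezer stocks. It is also worth having the carboy cleaned and checking any other solutions made from it without sterilization.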